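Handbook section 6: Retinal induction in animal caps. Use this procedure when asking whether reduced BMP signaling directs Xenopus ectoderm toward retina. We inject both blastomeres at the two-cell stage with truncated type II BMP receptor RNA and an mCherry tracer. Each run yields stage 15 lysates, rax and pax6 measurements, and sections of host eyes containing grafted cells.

1. Blot phospho-Smad1/5/8 and phospho-Smad2 across 0–500 pg per cell, because this receptor can suppress Activin/Nodal signaling before fully blocking BMP.
2. Use the strongest dose leaving phospho-Smad2 within control variation, because dual blockade promotes retina and inflates BMP's apparent role.
3. If no effective dose passes, replace the reagent or report dual inhibition, since selectivity may be unattainable.
4. Verify this in your clutches, as laboratories' findings differ.
5. Outside frog caps, compare retinal induction with and without Activin/Nodal inhibition. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.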